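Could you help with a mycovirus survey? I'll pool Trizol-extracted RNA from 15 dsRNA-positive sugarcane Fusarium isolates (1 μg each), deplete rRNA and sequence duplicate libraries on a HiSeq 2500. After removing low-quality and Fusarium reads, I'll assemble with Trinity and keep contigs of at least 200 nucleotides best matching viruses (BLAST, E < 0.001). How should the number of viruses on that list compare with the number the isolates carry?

Sequencing rRNA-depleted total RNA captures viral genomes and transcripts whether or not they are polyadenylated. Mycoviruses abundant enough to give visible dsRNA should still be well covered after a fifteenfold dilution in the pool, and you may also recover some that produced no band.

Could assembly artefacts or sequencing contaminants pad the list? Trinity can misjoin related sequences, but those contigs still derive from real viral reads, so this mostly affects the reconstructed genomes and seldom invents an unrelated virus. Stray reads from reagents or neighbouring libraries usually give sparse coverage, often of viruses with implausible hosts. To change the count much, they would have to resemble several distinct fungal viruses at convincing depth in both libraries. That is unlikely beside the strong signal from isolates already known to contain dsRNA.

Count viruses by grouping the contigs, since one virus can yield several fragments or genome segments. Distinct RNA-dependent RNA polymerase sequences are a practical basis for this. A virus shared by several isolates will appear once, close strains may merge, and a very scarce or highly divergent virus may escape assembly or BLAST. RT-PCR on the individual isolates will tell you which carries which.

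Once the contigs are grouped, the list should come close to the number of distinct viruses the 15 isolates carry, and is more likely to fall slightly short than to exceed it.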